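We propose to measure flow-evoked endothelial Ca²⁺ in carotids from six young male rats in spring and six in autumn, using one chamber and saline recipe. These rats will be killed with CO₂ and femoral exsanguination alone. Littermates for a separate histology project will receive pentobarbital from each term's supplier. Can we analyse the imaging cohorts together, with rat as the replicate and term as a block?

Review: A possible supplier change between cohorts made me look twice, since supposedly equivalent products can introduce a step in the data that passes for biology. Pentobarbital is a real example. Pentoject can nearly extinguish flow responses in washed carotids that still respond to acetylcholine, while Euthatal does not. Switching between them could mimic a seasonal effect.

For that to happen, the product must reach the arteries being imaged. Here it goes only to the histology animals. The imaging rats receive CO₂, which preserves the response and is the preferred method, so there is no barbiturate to validate. Analyse the twelve rats together, with term as a block, as proposed.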